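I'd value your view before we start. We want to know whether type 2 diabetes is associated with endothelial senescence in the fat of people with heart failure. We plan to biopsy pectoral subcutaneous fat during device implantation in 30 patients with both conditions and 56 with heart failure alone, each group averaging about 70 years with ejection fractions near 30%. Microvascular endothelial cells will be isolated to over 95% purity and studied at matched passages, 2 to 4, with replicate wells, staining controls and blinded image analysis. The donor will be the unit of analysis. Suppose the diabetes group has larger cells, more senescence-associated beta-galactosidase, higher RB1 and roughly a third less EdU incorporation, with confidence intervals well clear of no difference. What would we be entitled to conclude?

Each readout responds to something broader than senescence. Beta-galactosidase staining reflects lysosomal content and can rise with confluence, EdU reports DNA synthesis and falls in quiescence, and total RB1 does not by itself establish arrest. Could crowding or quiescence therefore imitate the result? Crowded endothelial cells are usually smaller, and simple quiescence would poorly explain enlargement, increased staining and reduced proliferation together under matched culture. Contaminating cells, at under 5%, are too few to plausibly remove a third of the EdU signal. Without a senescence difference, the groups should overlap or the markers disagree.

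The comparator cells may already be partly senescent, given the donors' age and heart failure. Both groups share that background, however, and it is the appropriate baseline for this question. A ceiling would compress the difference, and it evidently has not hidden it here.

Culture itself also matters, because equal passages need not mean equal population doublings. Early, matched passages limit this concern, and a systematic difference in starting yield would be needed to generate the pattern. Nothing given suggests one, although the measurements remain properties of cultured cells and do not count senescent cells in intact fat.

The results would support the conclusion that, among people with heart failure, type 2 diabetes is associated with a more senescent phenotype in microvascular endothelial cells cultured from subcutaneous fat, including roughly a third less EdU incorporation. They would not establish that diabetes itself, as opposed to accompanying adiposity or treatment, causes the difference.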